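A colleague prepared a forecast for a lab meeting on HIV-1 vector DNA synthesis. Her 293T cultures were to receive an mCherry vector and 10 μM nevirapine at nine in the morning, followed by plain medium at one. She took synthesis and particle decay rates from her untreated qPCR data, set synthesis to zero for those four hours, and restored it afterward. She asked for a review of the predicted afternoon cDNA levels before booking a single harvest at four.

Most people would switch synthesis back on at the medium change, as she did, and including decay makes the forecast look conservative. It is still likely to be too high. Inhibition can outlast this treatment by hours, so the afternoon curve should be nearly level or climb gently, with late cDNA especially low.

The reason has not been established. Carryover is one candidate: with relative rate approximately 1/(1 + C/0.1 μM), a residual concentration C of 1 μM would slow synthesis about elevenfold.

She should replace the single harvest with early and late cDNA measurements at one o'clock, hourly thereafter and the next morning. Untreated and continuously treated cultures need the same medium changes. With everything on one untreated scale, she can compare her afternoon slope with the untreated morning slope and with leakage under the drug.

If the model overshoots after one o'clock, she should add a lag or a permanently stalled fraction and check it against another pulse length. Support for slow recovery covers few conditions, so extra washes and lower doses are also worth testing.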